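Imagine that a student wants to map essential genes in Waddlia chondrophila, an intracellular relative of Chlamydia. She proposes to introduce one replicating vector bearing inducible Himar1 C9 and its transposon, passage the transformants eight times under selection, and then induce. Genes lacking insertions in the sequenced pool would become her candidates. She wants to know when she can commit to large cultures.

1. Is successful transformation enough?

No. Comparable C9 transformants of at least one Chlamydia trachomatis strain die out uninduced, so Waddlia needs checking.

2. How should she check?

She should count inclusions through eight passages of several independent, uninduced lines beside a healthy empty-vector control, selecting for the backbone.

3. What if only the C9 lines decline?

Himar1 E137K permits survival and insertion in Chlamydia and might do so here. She should try it with promoter and riboswitch control, and scale up once it passes that test and induction adds insertions.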